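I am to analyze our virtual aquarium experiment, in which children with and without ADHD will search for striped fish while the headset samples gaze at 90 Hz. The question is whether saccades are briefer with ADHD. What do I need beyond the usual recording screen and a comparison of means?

I need each child's percentage of invalid samples, compared by group. Screening won't settle this: with most children losing about 1% or less, adjusting for unequal loss can still leave a significant duration difference inconclusive. If loss differs, I'll show estimates and intervals with and without that percentage as a covariate, even if ADHD is behind it. The adjusted fit only probes sensitivity, since it hasn't been shown to be more accurate. A stable effect survives adjustment. A fading one isn't thereby spurious, and I'll write it up as entangled with tracking quality.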